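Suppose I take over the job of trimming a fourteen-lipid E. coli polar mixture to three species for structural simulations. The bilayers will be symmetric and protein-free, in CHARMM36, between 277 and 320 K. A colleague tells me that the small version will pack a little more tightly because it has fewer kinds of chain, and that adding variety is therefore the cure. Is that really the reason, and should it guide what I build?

Lost variety is a possible explanation, but it hasn't been demonstrated. The average makeup of the chains could matter instead, in which case bringing back native 16:1 Δ9 might help. I can choose a model without settling this.

First I'll get saturation right. I multiply each lipid's mole fraction by its number of saturated chains, add these up, and divide by the same sum for all chains, counting four for cardiolipin. For cells grown at 37 °C, I want about 37%, even if one lipid gets none. Giving every lipid sn-1 palmitoyl makes it 50%, which gels part of the bilayer at 277 K.

Findings on the tighter packing vary from lab to lab, so I'll run replicates of the reduced and full mixtures at 277 K and compare area, thickness and tail order. If they agree, the native chains stay. If the reduction is too ordered, I'll try replacing 18:1 Δ11 with non-native Δ9, which packs more loosely and largely restores those properties in CHARMM36. I'll adopt that version if it matches, and otherwise keep all fourteen lipids.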